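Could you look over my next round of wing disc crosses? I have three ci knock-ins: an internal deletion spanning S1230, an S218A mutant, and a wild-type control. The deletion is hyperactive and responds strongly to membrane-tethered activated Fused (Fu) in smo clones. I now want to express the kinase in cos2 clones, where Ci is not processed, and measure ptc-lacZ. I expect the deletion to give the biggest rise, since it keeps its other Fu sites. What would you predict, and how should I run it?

Expect wild-type Ci to roughly double its activity, but expect both variants to fall or, at best, stay level. Removing Cos2 can reverse the Fu response of Ci that lacks a site cluster, even for a hyperactive deletion. Cos2 probably helps Fu work through an incomplete set of sites, so the retained sites alone are a poor guide.

1. Map each allele against all reported Fu sites, including S218, S286/T294, S1230 and S1382. Count sites dismissed in cell culture too. Your deletion may relieve inhibition while also removing an activating site.
2. Make each knock-in the only Ci source, with a dose-matched wild-type control in every background.
3. Measure Fu-independent activity in cos2 clones and in discs lacking Fu kinase activity. The deletion may already be near maximal without Cos2.
4. Express activated Fu in smo clones and in smo cos2 clones, ideally with matching clones lacking the transgene.
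5. Calculate activity as clone ptc-lacZ intensity divided by anterior-posterior border intensity in wild-type discs from the same experiment. Subtract activity without Fu from activity with Fu. Test two-sided, because losing a third or more is plausible.
6. Confirm that wild-type Ci rises in the Cos2-free clones, which shows that the kinase works there.
7. Stain full-length Ci to separate lower activity from lower abundance. Score anterior Engrailed as well, since ptc-lacZ can saturate and Engrailed can repress ci transcription.
8. Before calling either variant unresponsive, compare its border with and without Fu kinase activity. A weak response in clones can coexist with a strong one at the border.

Evidence for the reversal is limited to membrane-tethered Fu with imperfectly matched smo genotypes, and its cause is unknown, so your matched controls matter. Confirm any role for S1230 with a point mutant, and do not carry a decrease over to normal border signaling.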